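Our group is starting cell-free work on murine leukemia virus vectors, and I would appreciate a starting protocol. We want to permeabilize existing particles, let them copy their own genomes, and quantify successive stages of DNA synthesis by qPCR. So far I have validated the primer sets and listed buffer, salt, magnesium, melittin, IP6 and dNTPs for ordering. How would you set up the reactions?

The DNA you will measure forms when small molecules pass through melittin pores and reach reverse transcriptase within the viral core. Your list supplies substrates and stabilizes that core, but yields will be low and long products nearly absent unless you also supply millimolar ribonucleotides.

1. Order ATP and use a neutralized stock at 6.7 mM final. CTP can take its place. GTP, UTP and additional IP6 cannot, despite their stabilizing effect, so judge every adjustment by DNA output.
2. Include 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin. Supply dATP at 52 µM, dCTP at 60 µM, dGTP at 46 µM and dTTP at 80 µM.
3. Digest residual plasmid with DNase and inactivate it. Give the particles 10 hours in the mix at 37 °C, then purify the DNA for qPCR.
4. Leave out ATP, IP6, melittin and dNTPs in turn, and add AZT triphosphate to another tube. Each should lower the signal substantially.

Watch the ATP omission closely, as the dependence could change with higher dNTPs or different free magnesium.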